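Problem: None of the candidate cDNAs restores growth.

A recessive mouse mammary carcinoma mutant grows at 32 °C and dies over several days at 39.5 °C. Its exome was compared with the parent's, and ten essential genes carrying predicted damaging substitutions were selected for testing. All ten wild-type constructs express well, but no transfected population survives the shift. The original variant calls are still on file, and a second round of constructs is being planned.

Rebuild the panel from the original calls, restoring truncating variants and removing any penalty for nonessential genes. Your first panel tested only whether heat inactivates a constantly needed protein. The line may instead lack a protein that becomes necessary at 39.5 °C. Such a gene can carry an early stop and look entirely dispensable in screens run at 37 °C.

Collect all homozygous or hemizygous protein-altering changes absent from the parent, including nonsense, frameshift and canonical splice variants at any position. To shorten this list, hold cells for about a day at each temperature and stain DNA, tubulin and actin. Put genes involved in the failing stage, or a neighboring process, at the top. Rely less on annotation if the arrest has no distinctive appearance. Split leftover places between conserved substitutions in essential genes and damaging alleles in any gene.

Accept a hit when wild-type cDNA restores growth and morphology and the mutant version does not. How often nulls are responsible is unknown. To check your case, make a parental knockout at 32 °C, then test for heat sensitivity that re-expression reverses.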